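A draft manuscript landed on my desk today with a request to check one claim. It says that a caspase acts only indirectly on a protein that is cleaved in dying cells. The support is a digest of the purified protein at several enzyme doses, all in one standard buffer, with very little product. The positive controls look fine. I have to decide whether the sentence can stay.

Every dose shared one pH, and dying cells can turn acidic. I remember that caspase-8, feeble on gasdermin E in ordinary buffer, cuts it much better at pH 6.5. It uses Asp270, as caspase-3 does, and seems to manage without caspase-3 in acidified cells. The support is narrow, and our pair may differ. I will request digests at pH 7.4, 7.0 and 6.5, with and without enzyme, compared on one gel, plus intracellular pH under our stimulus. The word "indirectly" must wait until we have tested the range those cells reach.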